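Someone tracking radiolabelled cells by PET would naturally assume that signal in bone means cells in bone. But dying cells release their radioactive metal, which settles there by itself unless a binding drug clears it. Once a label can part from its owner, it becomes unreliable evidence of the owner's presence.

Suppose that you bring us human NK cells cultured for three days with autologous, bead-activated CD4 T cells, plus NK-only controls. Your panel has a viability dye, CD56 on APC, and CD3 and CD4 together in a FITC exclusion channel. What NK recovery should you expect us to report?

Your panel trusts labels to stay put through days of cell contact. Here CD3 travels, as the metal does, and NK cells receive it. Our software would discard them as T cells, so expect falsely low recovery from the mixed wells alone.

About 6–40% of NK cells acquire CD3 in these cultures, and their dim CD4 staining can increase the loss. Those discarded probably include the cells that received help. We have no equivalent of the clearing drug, so please dye-label NK cells before mixing, controls included. Add NKp46 and CD16, and give the dye, CD3 and CD4 separate channels. We will count live, labelled NK singlets, rejecting only events whose CD3 or CD4 matches the T cells in that well.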